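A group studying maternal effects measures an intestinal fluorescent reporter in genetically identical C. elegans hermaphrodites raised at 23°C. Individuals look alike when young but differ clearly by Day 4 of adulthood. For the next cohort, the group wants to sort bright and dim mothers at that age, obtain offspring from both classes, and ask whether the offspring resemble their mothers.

1. Is adding young males after sorting the best they can do? Probably not. Males replace depleted sperm, but an earlier, temporary FUdR treatment can increase the yield further.

2. What schedule should they follow? They should apply 25 µM FUdR between 48 and 72 hours after egg preparation, switch to drug-free plates, and mate the sorted mothers with Day 1 males.

3. What needs checking? The benefit is sparsely documented, so they should count offspring with and without the pulse. They should also confirm that it leaves the reporter unchanged in both generations.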